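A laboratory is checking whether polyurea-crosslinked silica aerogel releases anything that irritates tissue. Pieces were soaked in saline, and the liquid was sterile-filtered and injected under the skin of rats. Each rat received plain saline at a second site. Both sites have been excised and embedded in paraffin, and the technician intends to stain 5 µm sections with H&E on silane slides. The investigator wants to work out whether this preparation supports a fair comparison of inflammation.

Use the silane slides and routine H&E as planned. This follows from tracing what reaches the microscope.

1. A stained section shows what was in the block, minus anything lost during cutting, transfer and staining.
2. An inflammation score is biased if those losses selectively remove inflammatory cells.
3. That can happen when a section contains solid polyurea-crosslinked silica aerogel. The slice readily detaches from silane, poly-L-lysine or Superfrost slides early in staining and may take adherent cells along. Such specimens call for egg albumin-coated glass.
4. These rats received filtered liquid. Their blocks contain skin and subcutaneous tissue, with no implant to detach and no implant interface to preserve.
5. Silane slides ordinarily hold such tissue well, so both sites should be represented equally faithfully.

Stain the paired sites in the same run, check for ordinary folds and tears, and grade coded slides on one scale. Compare the extract and saline grades within each rat. Consistently greater inflammation at the extract sites can be read in the usual way, as evidence of irritation.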